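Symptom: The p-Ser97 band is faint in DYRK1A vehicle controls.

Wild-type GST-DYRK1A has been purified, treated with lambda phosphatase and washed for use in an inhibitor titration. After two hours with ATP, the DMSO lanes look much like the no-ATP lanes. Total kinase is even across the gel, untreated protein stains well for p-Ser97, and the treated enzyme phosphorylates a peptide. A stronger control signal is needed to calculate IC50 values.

The enzyme works on a peptide yet cannot restore its own Ser97. This fits a site that is phosphorylated only during folding, so more ATP or antibody is unlikely to help.

Replace the preparation as follows:

1. Introduce Y319E or Y319D to imitate the activation-loop phosphorylation that Ser97 appears to depend on. Preserve Tyr321, where acidic replacements cause aggregation.
2. Induce from a cold-shock vector in E. coli at 6 °C for 24 hours with 1 mM IPTG, which keeps starting p-Ser97 low. Both changes matter, because wild type grown this way still gains no signal.
3. Affinity-purify in the cold, leave the kinase on the beads, and omit phosphatase.
4. Incubate mutant and wild type for two hours at 37 °C with and without 100 µM ATP. Only the mutant should gain p-Ser97. A mobility shift alone does not count.

Then repeat the titration and fit (compound − no-ATP)/(vehicle − no-ATP) against dose. The mutant probably captures only some features of folding, so verify hits by adding them before cell-free translation of wild type.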